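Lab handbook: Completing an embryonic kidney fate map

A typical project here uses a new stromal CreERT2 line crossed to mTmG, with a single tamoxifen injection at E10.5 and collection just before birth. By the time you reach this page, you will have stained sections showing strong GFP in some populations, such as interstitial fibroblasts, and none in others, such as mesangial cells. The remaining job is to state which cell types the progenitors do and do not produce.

1. Withhold exclusions, because an inefficient reporter can miss descendants despite bright labeling elsewhere. Rosa26 reporters can differ more than tenfold after one pulse.
2. Cross driver heterozygotes to R26R-EYFP/mTmG mice, so both reporters share each tamoxifen exposure.
3. Compare labeled fractions of live cells by flow within several litters, because ratios vary and rankings may depend on the driver.
4. Recheck empty compartments with the more efficient reporter, using anti-GFP to reveal dim cells.
5. Report remaining negatives as "not detected," since even efficient reporters miss cells.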